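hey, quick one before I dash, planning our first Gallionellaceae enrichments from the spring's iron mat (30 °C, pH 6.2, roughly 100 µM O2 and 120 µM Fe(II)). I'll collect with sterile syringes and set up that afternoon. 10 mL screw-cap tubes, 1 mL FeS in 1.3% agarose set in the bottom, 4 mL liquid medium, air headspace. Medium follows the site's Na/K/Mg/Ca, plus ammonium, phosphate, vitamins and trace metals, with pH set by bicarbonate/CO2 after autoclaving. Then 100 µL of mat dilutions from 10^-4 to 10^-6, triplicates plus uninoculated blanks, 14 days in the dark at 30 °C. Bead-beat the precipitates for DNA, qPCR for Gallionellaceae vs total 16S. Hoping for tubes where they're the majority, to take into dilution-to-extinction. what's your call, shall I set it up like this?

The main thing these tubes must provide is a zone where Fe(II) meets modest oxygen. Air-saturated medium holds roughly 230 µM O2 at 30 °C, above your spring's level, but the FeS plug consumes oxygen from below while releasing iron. Some height in the tube should therefore match your spring, but can the cells stay there? They make dense iron oxides, and in liquid they are likely to sink with them. Your plug covers the whole bottom, so they would land on the oxygen sink itself, where very little oxygen remains. For a population living near 100 µM O2, that risks weak growth and Gallionellaceae remaining a minority.

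I would give them an FeS-free shelf to land on. First set 1.5 mL of sterile medium with 0.5% agarose in each tube for 30 minutes. Tilt the tube to about 45°, add 0.5–0.8 mL of your FeS agarose to one side, and let it set tilted, leaving part of the base exposed. Stand it upright, add your 4 mL of liquid, and keep the air headspace so that oxygen can reach the shelf.

During the fortnight, measure O2 by microelectrode and Fe(II) colorimetrically at the shelf in the blanks, aiming near your field values. Inoculate and incubate as planned, then take the precipitates from the shelf for qPCR.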